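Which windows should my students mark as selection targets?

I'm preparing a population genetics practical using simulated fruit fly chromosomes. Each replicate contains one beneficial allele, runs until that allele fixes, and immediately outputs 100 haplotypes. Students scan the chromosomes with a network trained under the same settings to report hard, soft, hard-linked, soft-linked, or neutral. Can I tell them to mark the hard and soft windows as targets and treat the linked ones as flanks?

Yes, that reading suits your exercise, and you can keep the network you have.

Linked calls become misleading when the data contain sweeps still in progress but the training set contains only finished ones. A partial hard sweep can then be labeled linked even though the selected site is in the middle of the window. How strongly this happens varies among reports, but the remedy is to train additional classes for partial sweeps and their neighbors.

Your replicates are sampled at fixation, so there are no partial sweeps to mislabel. The five labels cover what the students will encounter, and more classes would only cost simulation time.

Have them compute the same statistics used in training, normalize each across subwindows, and classify along the chromosome. They should take the best-supported hard or soft window as the target and read the surrounding linked calls as hitchhiking.

Before the session, run some replicates that were excluded from training and tabulate the calls against the known positions and sweep types. That will show how often ordinary errors occur, such as landing one window away, so you can grade fairly.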